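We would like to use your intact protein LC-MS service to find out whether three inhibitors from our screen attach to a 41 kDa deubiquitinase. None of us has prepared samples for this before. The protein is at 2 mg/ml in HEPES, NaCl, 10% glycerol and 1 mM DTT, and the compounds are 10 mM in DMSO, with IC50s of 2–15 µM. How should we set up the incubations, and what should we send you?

Please incubate each inhibitor separately with the protein and send those samples with a matched DMSO control. The analysis is denaturing, so it detects covalent attachment, and a noncovalent inhibitor will normally leave the mass unchanged.

First remove the DTT, which can consume reactive compounds. Pass about 150 µg of protein through a spin desalting column into 20 mM HEPES, 150 mM NaCl, pH 7.5. If it needs a reductant, use 0.1 mM TCEP, and check that it is still active. Our online desalting handles salt and residual glycerol, but avoid Tween, Triton, PEG and BSA, which can swamp the signal.

Your stock is about 49 µM. Dilute the desalted protein to 5 µM, roughly 0.2 mg/ml, and the compounds to 2.5 mM in DMSO. Add 1 µl of compound to 49 µl of protein, giving 50 µM inhibitor and 2% DMSO. Prepare two tubes per condition, incubate at room temperature for one and four hours, and check for cloudiness. If yours is a cysteine deubiquitinase, ubiquitin propargylamide usually makes a good positive control.

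Stop the reactions with formic acid to 0.5%, spin for five minutes at full speed, and transfer the supernatants to labelled low-binding tubes. Bring them on ice that day, or snap-freeze and ship on dry ice. Include 20 µl of untreated stock, the exact construct sequence with tags, the buffer composition, and each compound's structure and molecular weight. Sending the untreated protein ahead lets us check its spectrum before you use any compound.

We will look for a gain matching the compound's mass, less any leaving group. A single addition that grows with time suggests a specific site, whereas a ladder suggests general reactivity and is worth repeating at 10 µM. Gains of 32 or 48 Da point to oxidation, a common cause of false deubiquitinase hits. If nothing shifts, try a jump-dilution activity assay, since some adducts reverse during analysis. If one does attach, peptide mapping can locate the residue.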